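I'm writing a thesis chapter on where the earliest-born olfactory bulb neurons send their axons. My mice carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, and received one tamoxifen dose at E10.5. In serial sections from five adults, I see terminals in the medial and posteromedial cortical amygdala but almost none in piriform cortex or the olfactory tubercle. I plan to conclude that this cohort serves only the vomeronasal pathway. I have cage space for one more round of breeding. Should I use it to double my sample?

Use the space to test the reporter. An empty target can mean that its input neurons never recombined, or that they recombined and the reporter fails to show them. TRE-tdTomato-sypGFP is bright in accessory bulb neurons and external tufted cells but barely reveals main bulb mitral axons. The cause is untested, though transgene silencing is possible. Every additional mouse would share that bias.

Set up the following in parallel, and give steps 1 and 2 priority.

1. Induce your current genotype at E12.5, the peak of mitral tagging, and process it like your existing brains. If mitral axons are still barely detectable, their absence at E10.5 tells you nothing about the driver.
2. Repeat the E10.5 induction with a reporter at another locus, such as ROSA26-TRE-mGFP. Keep both drivers, the dose and the survival time unchanged. I expect main bulb projections to appear beside the accessory ones.
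3. Cross Neurog2-CreER to Tau-mGFP-nLacZ and induce at several times, including E10.5 and E12.5. Its labeled nuclei show which neurons recombine without relying on tTA.
4. Count accessory, main mitral and tufted cells with each reporter. Calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. The small accessory bulb can be densely labeled yet supply a modest share.
5. Trust the patterns that the reporters share. Where they differ, accept axons traceable to labeled source neurons, and treat their absence with the other reporter as a likely detection failure. Inspect each target for labeled local neurons whose processes could pass for incoming axons.

Don't derive a correction factor. The evidence on these biases is limited, and membrane GFP itself yields fewer countable accessory and external tufted cells.

Your chapter can probably keep the claim that accessory neurons are tagged earliest. Until the crosses are done, name the reporter, list the targets where you detected axons, and say that other populations may also have been tagged.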